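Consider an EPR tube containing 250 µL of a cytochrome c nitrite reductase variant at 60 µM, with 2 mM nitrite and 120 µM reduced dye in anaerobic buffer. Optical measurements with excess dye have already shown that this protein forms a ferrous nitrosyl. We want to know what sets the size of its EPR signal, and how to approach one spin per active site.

The signal counts bound NO. Once turnover exhausts the dye, nitrite cannot replace NO that leaves, so rebinding governs occupancy. Balancing k_off[FeNO] = k_on[Fe][NO] gives the bound fraction of ferrous sites, θ = [NO]/(Kd + [NO]), where Kd = k_off/k_on. Raising free NO drives θ toward one, potentially doubling or tripling the signal.

Formation's slow phase, probably limited by proximal ligand loss, follows 1 − 2^(−t/t½). A half-hour half-life requires 90 minutes for seven-eighths completion.

Therefore, reduce for 30 minutes, add 30 equivalents of the NO donor diethylamine NONOate, cap, and freeze anaerobically an hour later. Verify occupancy by counting spins.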